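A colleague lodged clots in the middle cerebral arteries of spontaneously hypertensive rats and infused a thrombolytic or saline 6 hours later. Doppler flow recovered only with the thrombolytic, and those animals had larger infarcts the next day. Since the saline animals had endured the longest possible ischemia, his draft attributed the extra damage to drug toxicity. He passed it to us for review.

Late reflow can itself produce larger infarcts than permanent occlusion. With a snare in this strain, expect about 1.5 times the permanent 24-hour volume after release at 6 hours, even though release at 2 to 4 hours merely matches it. His saline animals never reopened, so his comparison confounds drug with reflow. He should add mechanically occluded drug and vehicle groups, both released when the clots would dissolve, alongside a permanent group. Toxicity is then judged against reopened vehicle. Findings differ between laboratories, so he must check whether his own preparation overshoots.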